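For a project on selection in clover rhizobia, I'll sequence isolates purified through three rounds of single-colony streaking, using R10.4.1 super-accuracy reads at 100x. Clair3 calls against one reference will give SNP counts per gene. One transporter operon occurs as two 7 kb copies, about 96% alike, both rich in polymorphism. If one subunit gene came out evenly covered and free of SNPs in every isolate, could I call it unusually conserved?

Mixed cultures are the familiar objection, but three rounds of streaking make them unlikely. Your argument does, however, depend on counting zero events in a place where observations are hard to assign. Sequence that is both repeated and divergent invites reads to align to the wrong version. The intruders water down real differences, sometimes until the software stops reporting them.

For your transporter, that would push SNP counts downward, and you could credit purifying selection with the aligner's work. More isolates wouldn't protect you, since all face the same reference, and the operons can trade reads with no dent in coverage.

Even coverage and an empty call list cannot establish that this gene is unchanged. In each isolate, tabulate the bases along both operons and flag mixtures exceeding single-copy noise, particularly where one allele matches the sister operon. Repeat the calling in Medaka with your basecaller's model, bearing in mind that support for its advantage is slender. Then recover each operon from a de novo assembly that spans it into unique sequence, and check that flank-anchored reads agree with it. Measure conservation from those sequences, entering unresolved copies as missing data.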